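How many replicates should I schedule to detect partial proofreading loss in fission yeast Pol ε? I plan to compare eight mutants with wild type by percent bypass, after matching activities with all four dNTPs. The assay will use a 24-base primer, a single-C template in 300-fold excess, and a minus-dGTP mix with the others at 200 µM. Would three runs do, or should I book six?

Unequal amounts of active enzyme would be the usual concern, but your matching deals with that. What your calculation still assumes is that the one error you force is normally corrected. The distance between full correction and none sets the size of the effect you are seeking. If that distance is near zero, replication just measures the absence of a difference more precisely.

Your template could put you in that position. Wild-type human Pol ε can bypass C in such a mix about as frequently as an exonuclease-dead version, usually with an A that is suspected of escaping proofreading. Some labs' results differ, and your yeast enzyme needs its own test. If it behaves that way, though, even six runs could leave partly defective mutants looking normal.

Book a pilot first, with wild type and an exonuclease-dead control on C and on templates with a lone A, G or T, which are likelier to reveal proofreading. Omit the matching nucleotide, keeping the rest at 200 µM and the DNA in excess. Choose the template with the clearest separation, then use its run-to-run scatter to calculate the replicates needed for the smallest fraction of that gap you care about.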